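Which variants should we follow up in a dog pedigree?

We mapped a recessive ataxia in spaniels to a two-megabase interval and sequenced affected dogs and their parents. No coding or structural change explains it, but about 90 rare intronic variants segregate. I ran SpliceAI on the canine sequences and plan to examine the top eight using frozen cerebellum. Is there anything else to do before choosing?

Best answer: Inspect the ends of the introns first, ignoring the scores. Even in humans, SpliceAI can give zero to a broken branchpoint, so no relaxed threshold catches them all. Dogs use the same splicing chemistry.

Overlap all 90 variants with canine branchpoint maps, both measured and predicted, if you can obtain them. BPHunter's human coordinates will not apply directly. Otherwise, scan for the branchpoint consensus 15–40 nucleotides ahead of each acceptor, following the direction of transcription.

Pick out substitutions or deletions involving the branch nucleotide or the two bases before it. Loss of the motif, the branch nucleotide or its −2 base is most suspicious, particularly with no alternative site. Poor conservation is no reason to dismiss one. Also pick out any new acceptor dinucleotide, however weak, between that site and the existing acceptor.

Give both kinds guaranteed places beside your high scorers, and examine the cerebellar RNA for skipped exons and retained introns.

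The consensus scan is unvalidated and these priorities come from human genetics, so try your script on published examples and expect false leads.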